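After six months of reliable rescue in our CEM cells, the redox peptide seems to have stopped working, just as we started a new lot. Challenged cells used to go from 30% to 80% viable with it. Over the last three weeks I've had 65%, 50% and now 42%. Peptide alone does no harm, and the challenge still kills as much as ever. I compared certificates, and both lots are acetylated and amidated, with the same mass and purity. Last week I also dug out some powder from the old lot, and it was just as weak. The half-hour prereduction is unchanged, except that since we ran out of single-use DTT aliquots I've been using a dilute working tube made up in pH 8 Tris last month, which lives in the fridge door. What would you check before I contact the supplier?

Check the DTT first, because it has very probably oxidised. Dilute DTT at pH 8 goes off in air over days to weeks, even in the fridge, so your prereduction would leave progressively more peptide in its inactive disulfide form. That fits both the steady decline and the equally weak old lot.

1. Test the working tube with Ellman's reagent beside freshly made DTT, diluting both to a nominal 25 µM in the assay. Fresh DTT should read about 0.7 at 412 nm in a 1 cm cuvette, and I'd expect yours to be far lower. This takes about 15 minutes.
2. Run one rescue experiment with both peptide lots, each reduced with either old or fresh DTT. Include untreated cells, challenge alone, and challenge plus a mock reduction without peptide, since carried-over DTT can affect survival itself. If fresh DTT brings both lots back to about 80%, you have your answer.
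3. Go back to single-use aliquots. Make 1 M DTT in water (154 mg/ml), store it at −20 °C, and dilute it into Tris just before use. Use the reduced peptide promptly, as it also reoxidises at pH 8.

If fresh DTT doesn't restore rescue, check that the peptide is actually being reduced. Confirm the buffer pH, then look by LC-MS for a gain of 2 Da per disulfide reduced. Ellman's assay also works, but only after removing the DTT. Use a C18 cartridge for that, because ordinary desalting columns won't separate it from a short peptide.

If the peptide is reduced but still inactive, thaw early-passage CEM cells, test for mycoplasma, and check whether the serum or medium lot changed. Cells can become harder to rescue while remaining just as easy to kill.

I'd only contact the supplier if the old lot recovers with fresh DTT and the new one doesn't. Meanwhile, flag every experiment that used that working tube for repeating.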